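Two related quantities, such as an offer's value and the chosen value, can evoke similar patterns of neural firing. Analyses that cluster those patterns tend to find too few encoded variables, probably in part because neighbouring clusters merge. In any field, one detected group may contain several real units.

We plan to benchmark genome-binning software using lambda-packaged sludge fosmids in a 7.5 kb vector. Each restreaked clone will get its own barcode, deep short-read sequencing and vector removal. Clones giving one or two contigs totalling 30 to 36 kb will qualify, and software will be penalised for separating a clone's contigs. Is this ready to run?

The scoring treats each group as indivisible, so any hidden merger becomes part of the answer key. Clones stand in for neural clusters and inserts for variables, although only the counting logic is shared. Software could be penalised for correctly separating two organisms.

A two-contig fosmid may carry two independent inserts between two full backbones, which assembly collapses and trimming conceals. Even 36 kb plus two backbones fits lambda's roughly 52 kb limit. Amend the plan:

1. Count contig ends adjoining vector in untrimmed reads. One insert should give two, and two inserts four.
2. Assemble two-contig clones from long reads, retaining vector.
3. Score contigs as linked only where reads join them without intervening vector.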